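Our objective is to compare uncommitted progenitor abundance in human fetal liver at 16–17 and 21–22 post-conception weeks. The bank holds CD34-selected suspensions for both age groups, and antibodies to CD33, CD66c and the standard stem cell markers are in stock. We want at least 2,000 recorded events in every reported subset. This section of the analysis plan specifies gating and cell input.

Conventional gating would discard CD33+ and CD66c+ events as myeloid and expect the CD66c gate to be tiny. In fetal liver, however, each marker may label most CD34+ cells, so that approach could misclassify primitive cells and leave too few events.

We will therefore pilot both age groups with the two antibodies in separate channels, using Fc blocking and fetal fluorescence-minus-one thresholds. Stem cell phenotype will be defined first, as CD34+CD38−CD45RA−CD90+CD49f+. Within that gate, we will record each marker's intensity and the proportion its exclusion would remove, donor by donor. Neither marker will be used for exclusion unless the loss is negligible, and positivity will not be scored as commitment without functional assays.

All four CD33/CD66c quadrants will be counted directly, because multiplying individual frequencies ignores correlation. Input will be 2,000 divided by the product of viability, CD34 purity, recovery and the rarest reported subset's frequency among CD34+ cells. That subset may be the double-negative quadrant. Prior evidence is only qualitative, so all planning frequencies will come from our pilot.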